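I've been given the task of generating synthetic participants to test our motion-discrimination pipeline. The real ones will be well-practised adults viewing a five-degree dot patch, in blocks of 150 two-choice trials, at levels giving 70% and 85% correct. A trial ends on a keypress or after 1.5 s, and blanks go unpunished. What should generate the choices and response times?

A simple simulator knows nothing of the time limit until it's stopped, whereas a person has felt that limit on block after block. Knowing when the end comes probably leads people to accept slimmer evidence the longer they deliberate.

If I use fixed bounds and delete overruns, my late responses could be about 20 points too accurate. Raising drift variability enough to repair that would create too many blanks. I'd be validating the pipeline on a tail unlike the one that it may receive.

The pattern to allow for is blanks below about 1%, and accuracy that peaks early, then sinks gradually to roughly 50% at 1.5 s, with the easier level dropping further. No punishment is needed for this to appear. I'll generate it by feeding one rising urgency signal into both accumulators, retaining drift variability and trying several offsets and shapes.

Because other labs don't always see it, I'll make a fixed-bound set too. When pilot data arrive, I'll compare both sets with the real omission counts and with deadline accuracy from a piecewise logistic fit, and keep the generator that matches both.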